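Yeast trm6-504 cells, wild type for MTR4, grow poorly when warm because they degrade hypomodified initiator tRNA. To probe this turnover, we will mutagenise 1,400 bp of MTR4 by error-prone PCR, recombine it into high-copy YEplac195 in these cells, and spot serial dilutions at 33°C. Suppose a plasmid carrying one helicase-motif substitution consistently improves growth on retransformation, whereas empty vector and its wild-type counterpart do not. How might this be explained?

Mtr4 is the helicase of the TRAMP complex, which polyadenylates hypomodified initiator tRNA and delivers it to the nuclear exosome. Slowing this pathway leaves more usable tRNA and improves the growth of trm6-504 cells. Conventional screens of mutagenised plasmids often rely on removing the chromosomal gene to expose recessive defects. These cells retain MTR4, so a simple null would resemble empty vector, and a suppressor must act despite the normal protein.

Rescue might depend on overproduction from the high-copy plasmid. Excess Mtr4 could, for example, separate its partners into incomplete complexes. However, wild-type MTR4 on the same vector does not rescue, so abundance alone would explain the result only if the substitution greatly raised protein levels, which is unlikely for a helicase-motif change. The mutant may well need to outnumber the normal protein, but that is expected of competition and does not undermine the interpretation. A chromosomal suppressor is also unlikely, because rescue follows the plasmid on retransformation.

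The likeliest explanation is a dominant-negative Mtr4. The substitution probably impairs ATP use or RNA unwinding while preserving binding to Trf4 and Air proteins, RNA or the exosome. The defective protein then displaces normal Mtr4, sparing enough initiator tRNA for growth at 33°C while leaving sufficient activity for essential RNA processing. This supports a role for Mtr4 helicase activity in the turnover, and predicts more abundant, longer-lived initiator tRNA on northern blots.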